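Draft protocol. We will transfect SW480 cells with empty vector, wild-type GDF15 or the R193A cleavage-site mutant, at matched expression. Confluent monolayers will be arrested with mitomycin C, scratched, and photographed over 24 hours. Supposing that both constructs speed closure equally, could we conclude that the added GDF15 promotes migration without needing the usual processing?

Comments. Faster division could mimic migration, but the mitomycin prevents that.

The inference treats a mutant as a true zero, which fails if enough activity survives to drive the response. A supposedly null allele of the fly receptor Draper, for instance, leaves some protein, which probably keeps neuronal pruning going. Here the equivalent would be a host that cuts R193A anyway, as Caco-2 appears to, possibly at a second motif. Your host is SW480, however, where this very mutation is known to block processing, so the ordinary reading applies.

1. Run the three groups as drafted, in independent transfections.
2. Compare each construct's closure with empty vector.
3. If both speed it equally, conclude that normal processing of the added GDF15 is dispensable for this effect in SW480.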